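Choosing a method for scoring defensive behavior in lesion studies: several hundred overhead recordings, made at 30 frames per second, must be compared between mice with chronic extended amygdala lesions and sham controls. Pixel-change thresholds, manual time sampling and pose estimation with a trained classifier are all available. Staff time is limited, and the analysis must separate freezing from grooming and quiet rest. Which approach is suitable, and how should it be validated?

Pose estimation with a trained classifier is the best fit, for example DeepLabCut or SLEAP followed by SimBA. Thirty frames per second is ample. Pixel thresholds confuse freezing with rest and subtle grooming, and manual sampling is best kept for validation.

Label about eight body points in 200 to 400 frames spanning both groups and all setups. Define freezing beforehand as no movement except breathing for at least one second, then annotate examples of all three behaviors.

To validate it:

- Have two blinded observers score about 20 two-minute clips, with their agreement as the benchmark.
- Test only on animals excluded from training, since neighboring frames inflate accuracy.
- Report precision and recall for each behavior, aiming for about 0.85 or better, and compare total freezing time with the human scores.
- Check errors separately in lesioned and sham mice, since altered posture could create a false group effect.
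- Screen blind for head nodding, forelimb clonus and falls, especially around transfers. Chronic BNST or central amygdala lesions may cause epilepsy, and seizures or postictal stillness can score as freezing. Video misses subtle events, so record video-EEG during testing in some mice per group and analyze with and without those periods. Otherwise, name seizures as a possible cause.
- Lock the settings before the full run and analyze by animal.

Freezing versus rest is the weak point from overhead. Body curvature, abruptness of onset and timing relative to the threat all help, but if the observers can't agree, report immobility. Should the classifier fall short, use it to find immobile bouts and classify a random sample manually.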